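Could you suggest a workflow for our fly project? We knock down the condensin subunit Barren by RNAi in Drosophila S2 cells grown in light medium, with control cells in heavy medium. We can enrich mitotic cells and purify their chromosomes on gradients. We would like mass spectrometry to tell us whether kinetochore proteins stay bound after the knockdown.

Keep the cultures apart until their chromosomes are purified, then measure DNA with PicoGreen and mix equal masses. Confirm that core histone ratios are near one before reporting log2(R_protein/R_H4), with R as light/heavy.

Condensin loss appears to weaken chromosomes, so combining cells first could cost you about half the knockdown material and mimic kinetochore protein loss. Scaling to H4 alone may fail, possibly because contaminants do not track chromosome recovery. This expectation comes from chicken cells, so compare DNA yield per mitotic cell in a fly pilot.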